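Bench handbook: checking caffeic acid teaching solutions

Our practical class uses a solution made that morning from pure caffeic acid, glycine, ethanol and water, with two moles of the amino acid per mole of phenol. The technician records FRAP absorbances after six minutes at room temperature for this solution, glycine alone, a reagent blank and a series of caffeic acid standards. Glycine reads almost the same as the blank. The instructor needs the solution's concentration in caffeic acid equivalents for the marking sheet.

1. Read the ingredient list for small thiols, such as cysteine or glutathione. At twofold molar excess, these can double a phenol's FRAP response or worse while barely registering alone, so a quiet additive control proves little. Such mixtures need mercury(II) masking for the phenolic contribution, or CUPRAC for a total.

2. Proceed with ordinary FRAP for this recipe. Its amino acid is glycine, which contains no sulfur, and none of the other ingredients supplies a thiol. Mercury would create toxic waste without improving the answer.

3. Subtract the reagent blank from samples and standards, because the reagent contributes a little absorbance of its own.

4. Fit absorbance against standard concentration and confirm that the sample lies within the linear range. If it is too strong, dilute and repeat with the same timing, since colour can continue to develop.

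5. Calculate concentration as (corrected absorbance − intercept)/slope, then multiply by any dilution factor to recover the bottle's value.

6. Enter the replicate mean and spread on the marking sheet, so the instructor can set a fair tolerance. No interaction correction is needed.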